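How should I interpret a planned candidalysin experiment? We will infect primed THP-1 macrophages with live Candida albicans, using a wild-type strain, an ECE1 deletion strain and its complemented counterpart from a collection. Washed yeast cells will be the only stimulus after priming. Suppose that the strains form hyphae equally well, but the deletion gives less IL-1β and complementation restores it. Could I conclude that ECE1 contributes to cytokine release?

**Best answer:** Yes, that would be the ordinary and correct reading.

There is a complication in this field, but it concerns synthetic candidalysin. Reconstituting the powder in water leaves microparticles, and in THP-1 cells it gives weaker cytotoxicity and an NLRP3 dependence that 1 µM peptide from DMSO lacks. Reports from different groups conflict, so anyone using powder should check their own lot for particles and MCC950 sensitivity.

Your only stimulus is the living fungus. No peptide is being reconstituted, so there is no stock solvent to affect the comparison. Nor should you import the NLRP3 independence of DMSO-prepared peptide into your interpretation, because it can't be assumed to apply to infection.

Match the inocula, include uninfected primed cells, and measure IL-1β and LDH in independent repeats. Analyse the three strains as you normally would. If the deletion lowers release and restoring the gene brings it back, report that ECE1 contributes to IL-1β release in your infection model.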